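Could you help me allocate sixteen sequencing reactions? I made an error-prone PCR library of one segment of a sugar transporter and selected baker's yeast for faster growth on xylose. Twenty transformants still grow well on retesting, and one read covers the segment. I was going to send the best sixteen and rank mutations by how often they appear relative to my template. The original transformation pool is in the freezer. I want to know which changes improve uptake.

Send twelve winners, and spend the other four reactions on random colonies from that frozen pool. Grow those on glucose, with selection for the plasmid alone.

Your ranking assumes that every mutation started out rare. However, a trace variant in the template, or an early copying error, can take over during library construction. It would then top your table without helping on xylose. Reading the bulk template again would not reveal that takeover.

When the data arrive, collapse identical winners into one entry and tabulate all changes, silent ones included. Mark anything also present in the glucose colonies as likely background. Four colonies will reveal a variant carried by half the pool about 94% of the time, but can easily miss a less common one, so read more before calling anything enriched.

Shortlist the unmarked substitutions, favoring neighbors and chemically similar changes. Put each, and any shared substitution, separately into a sequence-checked parent clone, then compare growth with that parent in fresh yeast. If a candidate disappoints, see whether it needs the shared change to work.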